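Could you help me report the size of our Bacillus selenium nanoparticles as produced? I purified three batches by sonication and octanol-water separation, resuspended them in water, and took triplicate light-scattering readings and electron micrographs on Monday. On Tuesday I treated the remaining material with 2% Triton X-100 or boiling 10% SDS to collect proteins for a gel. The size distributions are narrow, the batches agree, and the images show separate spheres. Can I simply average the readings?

Your sizing was finished a day before any detergent touched the particles, so an ordinary average is right.

Detergents matter when you size particles after treatment. Triton can then cause more clumping than boiling SDS despite removing less of the lipid-rich cap. After SDS, the same strain may show either no significant size change or progressive growth, for unknown reasons. Laboratories differ on these effects, so if you ever use the treated particles, check their composition and aggregation separately. None of this can affect Monday's data.

1. Average the three readings within each batch.
2. Report the mean and standard deviation of those batch means, with n = 3.
3. Label the result as hydrodynamic diameter in water, and give the polydispersity, measurement temperature and purification procedure.
4. Show representative micrographs from several fields. Report any diameters measured from them separately, since light scattering includes the hydrated surface layer and gives more weight to larger particles.

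Your narrow distributions and separate spheres support this summary, and you need no additional detergent controls.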